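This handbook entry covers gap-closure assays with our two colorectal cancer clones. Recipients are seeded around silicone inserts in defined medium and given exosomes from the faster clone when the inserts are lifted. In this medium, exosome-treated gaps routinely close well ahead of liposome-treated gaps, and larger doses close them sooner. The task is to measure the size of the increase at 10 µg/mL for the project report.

Use the ordinary addition assay. Donor exosomes can seem inactive when a recipient's own vesicles and the medium's growth factors leave no room for a further response. Where that is possible, we reduce secretion with a non-toxic dose of GW4869 and look for rescue by donor exosomes. Here, closure already speeds up with dose, so the cells plainly have room to respond.

1. Keep the established medium and seeding density, because the estimate should describe the conditions in which the response occurs.
2. Give wells either 10 µg/mL of exosomal protein or plain liposomes in the same volume of buffer. The liposomes control for adding lipid particles.
3. Photograph each gap at insert removal and at a fixed time before any gap closes, because complete closure hides differences.
4. Calculate (initial area − final area)/initial area, so that closure is expressed relative to each starting gap.
5. Count cells in parallel wells, since extra division can also fill a gap.
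6. Report the treated-minus-control difference with a confidence interval across independent experiments, because wells on one plate are only technical replicates.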